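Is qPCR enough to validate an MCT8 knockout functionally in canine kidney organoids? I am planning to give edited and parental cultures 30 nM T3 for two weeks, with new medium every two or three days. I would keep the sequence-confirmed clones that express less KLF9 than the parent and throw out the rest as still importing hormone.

You could discard good clones. In periodically fed brain organoids on high T3, prolonged MCT8 inhibition with silychristin raises target transcripts. Whether a kidney knockout does likewise needs testing.

Run parent, clones and cell-free wells on your schedule, matching tissue amounts. Assay medium T3 by ELISA or LC-MS/MS 48–72 hours after the last full change, subtracting it from the cell-free value to get loss. Measure KLF9 and viability in the same cultures. If healthy clones remove less T3 despite flat or higher KLF9, keep them and score by hormone loss.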